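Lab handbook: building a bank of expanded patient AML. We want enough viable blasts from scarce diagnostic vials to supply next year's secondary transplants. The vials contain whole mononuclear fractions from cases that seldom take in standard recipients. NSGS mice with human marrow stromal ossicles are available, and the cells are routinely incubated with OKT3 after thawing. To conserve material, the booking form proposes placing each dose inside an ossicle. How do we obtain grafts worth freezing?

A human graft grown from these vials arises from two populations, the leukemia and the patient's T cells. Weak AML needs months to establish. After injection into an ossicle, T cells can survive OKT3 pretreatment and cause graft-versus-host disease first, leaving little to bank. Use the tail vein when OKT3 is your only safeguard.

1. Allow ossicles 4–8 weeks to develop. Once established, they recruit circulating AML without irradiation, so local injection offers little saving.
2. Add 1 µg OKT3 per million leukocytes for 15–30 minutes, and do not wash. The antibody may merely coat T cells for clearance, which could work better in blood, although this explanation is untested.
3. Give 0.4–1.0 million cells per mouse intravenously. Include recipients without ossicles to learn how much the niche helps.
4. Check weight and condition regularly, and stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14. Human CD45 alone cannot distinguish leukemia from T cells.
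5. Record engraftment at 1% or more human CD45-positive cells carrying CD33, CD34 or CD14. Record T-cell expansion at 1% or more carrying CD3, and watch those animals more closely because they may sicken.
6. Collect at about 30 weeks, or sooner at humane endpoints. Process every ossicle apart from mouse marrow, even in blood-negative animals, because weak grafts are concentrated there.
7. Before releasing frozen stocks, confirm patient mutations in sorted blasts. Compare variant allele frequencies across input and replicate mice, because expansion may alter the clonal mixture.

If a project requires local delivery, remove T cells physically or purify blasts beforehand. Some cases will fail by either route.

This advice rests on few samples, and experience elsewhere is mixed. Before committing rare vials, verify T-cell control and ossicle colonization with a poorly engrafting case. A fast-growing one can suppress or outcompete T cells and mislead you.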